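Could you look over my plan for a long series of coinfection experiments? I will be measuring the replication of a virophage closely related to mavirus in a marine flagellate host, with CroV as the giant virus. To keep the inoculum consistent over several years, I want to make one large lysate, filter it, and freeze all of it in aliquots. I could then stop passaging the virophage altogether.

That plan would cost you the isolate, as freezing and thawing leaves these free particles with no infectivity. Get your consistency from a frozen host clone carrying the integrated virophage.

Clear CroV from fresh lysate by filtering twice at 0.22 µm. Add the filtrate alone to a host that harbours no CroV-inducible virophages. Over the next week, split 1 mL into 20 mL every second day. Pick cultures in which qPCR finds 0.1–0.3 virophage copies per host genome, distribute 0.3 cells per 200 µL well, and grow for seven days. Freeze clones containing the virophage polymerase B gene.

Whenever you need inoculum, thaw cells and infect with CroV at a multiplicity of infection (MOI) of 0.01–0.1, filtering again after at least 90% have died. Plan to amplify once in unmodified host (virophage MOI up to 0.01, CroV MOI 0.1). Use the filtrate within two weeks, keeping it at 4 °C.

Test recovery in replicate against a CroV-infected unmodified control, and retest periodically in case the bank declines. Stop passaging once a thawed vial yields virophage with the right sequence that multiplies only with CroV.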